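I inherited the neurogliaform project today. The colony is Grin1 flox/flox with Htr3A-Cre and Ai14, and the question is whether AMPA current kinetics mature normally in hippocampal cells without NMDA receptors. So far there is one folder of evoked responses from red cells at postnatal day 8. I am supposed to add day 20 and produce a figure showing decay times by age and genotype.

I can't treat red as null. This driver should give me roughly one null in four, with half retaining NMDA/AMPA ratios over 1, and day 20 probably won't be cleaner. The near-total loss with Nkx2.1-Cre doesn't transfer just because the allele matches. Those fractions are provisional, so I'll check ours.

For each cell, I'll divide the isolated NMDA peak at +50 mV by the AMPA peak at −70 mV. I'll then split decay times at each age's lowest control ratio. Averaging everything would blur any change, whereas separated escapers give me same-slice controls.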